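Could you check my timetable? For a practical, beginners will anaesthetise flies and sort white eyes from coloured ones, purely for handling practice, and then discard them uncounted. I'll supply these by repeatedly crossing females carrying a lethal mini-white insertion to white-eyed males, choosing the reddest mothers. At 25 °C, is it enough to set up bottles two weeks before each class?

The lethality won't cut your yield, because the fathers carry no insertion. Your scheme does resemble a risky one, in which a marker stands in for a particular allele. If two separable copies supply the marker, selecting the stronger can lose the intended one. With jeb[k05644], for instance, orange is the allele and red is another insertion, both homozygous lethal, so anyone studying the gene must isolate and genotype each shade.

That could happen in your bottles too, but it only matters when a conclusion depends on which insertion is present. Your students need coloured eyes, and any expressed copy supplies them. Keep choosing the reddest mothers, which makes sorting easier. Adults begin emerging at about ten days, so two weeks is fine.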